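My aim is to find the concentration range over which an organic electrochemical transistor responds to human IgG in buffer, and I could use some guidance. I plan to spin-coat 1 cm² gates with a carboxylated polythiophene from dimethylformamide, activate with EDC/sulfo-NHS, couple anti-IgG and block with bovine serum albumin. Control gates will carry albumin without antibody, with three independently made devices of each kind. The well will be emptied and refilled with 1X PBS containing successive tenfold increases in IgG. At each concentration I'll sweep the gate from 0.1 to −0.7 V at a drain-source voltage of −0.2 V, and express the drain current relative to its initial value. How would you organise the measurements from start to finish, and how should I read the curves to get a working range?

A current change that grows with IgG and then levels off should mark your response range. Soak each device in PBS and repeat sweeps until the curves overlap, then record several fresh PBS fills to establish baseline and noise. Work upwards in concentration with a fixed volume, gate position and incubation time, rinsing and measuring in PBS each time. Run the albumin controls on the same schedule. At one gate voltage near peak transconductance, plot the fractional current change against log concentration, showing the mean and spread of each set of three devices.

Emptying and refilling could shift the current cumulatively and resemble a dose response. However, the controls undergo the same exchanges and sweeps, so that shift would appear in both sets, as would nonspecific adsorption. It would not explain a consistent separation between them.

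The antibody-minus-control curve is therefore a sound measure of the IgG response. Your working range runs from the first concentration reproducibly exceeding about three standard deviations of the blank to the last before the plateau, resolved to roughly a decade.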